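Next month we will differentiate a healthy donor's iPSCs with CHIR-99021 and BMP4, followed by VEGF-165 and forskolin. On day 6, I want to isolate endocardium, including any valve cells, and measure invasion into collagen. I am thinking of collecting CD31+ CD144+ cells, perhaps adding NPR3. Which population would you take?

Try live CD144+ LEPR+ CLDN5− cells. Your double-positive pool includes cells carrying the vascular marker CLDN5. In human fetal heart, valve endothelium has no detectable NPR3 RNA, whereas LEPR RNA spans chamber and valve endocardium.

Stain with CD144-FITC (1:25), LEPR-PE (1:25) and CLDN5-APC (1:100), gating against fluorescence-minus-one controls. Because the fraction's identity is unsettled, compare it by qPCR with CLDN5+ cells and the whole pool. Go on to the collagen assay if endocardial ADGRG6, ART4 and TMEM108 are higher, vascular PDGFB, A2M and PREX2 are lower, and valve genes are expressed.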